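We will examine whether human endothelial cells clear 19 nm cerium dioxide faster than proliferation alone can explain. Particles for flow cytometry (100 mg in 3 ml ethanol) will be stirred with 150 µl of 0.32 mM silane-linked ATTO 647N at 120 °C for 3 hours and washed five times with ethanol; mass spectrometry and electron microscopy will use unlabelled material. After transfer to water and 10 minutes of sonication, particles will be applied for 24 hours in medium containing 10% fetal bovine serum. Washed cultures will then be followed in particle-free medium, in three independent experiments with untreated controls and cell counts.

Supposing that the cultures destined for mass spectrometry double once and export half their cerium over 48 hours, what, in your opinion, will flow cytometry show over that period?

Half the cerium shared among twice as many cells leaves a quarter per cell, so I need to decide whether fluorescence will follow that.

Could labelling make these different particles? The dye supplied is 150 µl at 0.32 mM, or 48 nmol. A 19 nm ceria sphere at about 7.2 g/cm³ weighs roughly 2.6 × 10⁻¹⁷ g, so 100 mg contains about 6.4 nmol of particles. That gives at most seven or eight dyes on each particle's 1,100 nm², covering around 1% of the surface. To alter trafficking appreciably, I'd expect to need a substantial change in charge or clustering. Such sparse coverage is unlikely to provide it, particularly once both preparations acquire a serum protein coat several nanometres thick.

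Could the signal be nonlinear? The dyes average at least 12 nm apart, compared with the few nanometres needed for strong self-quenching. Packing in lysosomes brings some closer, but they remain dilute. Nor should signal run out, since even 0.1 pg of ceria per cell represents roughly 4,000 particles and up to 30,000 dyes, in a channel with little autofluorescence.

The silane anchor could also hydrolyse. Division and export each have an effective halving time of 48 hours here, and to rival them, dye would have to both detach and leave the cell about as quickly. Loosely held label has already had the washes and sonication in which to come off, and this lipophilic dye tends to linger in membranes. Even a further 20% loss would only move the reading from 25% to 20%.

With matched doses and culture conditions, I expect background-subtracted mean fluorescence to fall to roughly 25% of its starting value by 48 hours, against 50% from proliferation alone. Fluorescence multiplied by cell number should roughly halve, agreeing with mass spectrometry that clearance exceeds dilution.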